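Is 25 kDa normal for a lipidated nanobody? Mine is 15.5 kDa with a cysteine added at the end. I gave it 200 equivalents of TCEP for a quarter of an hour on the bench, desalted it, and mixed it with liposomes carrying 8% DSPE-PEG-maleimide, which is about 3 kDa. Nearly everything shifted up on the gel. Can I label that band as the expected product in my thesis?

**Best answer:** Not yet. One lipid predicts 18.5 kDa, whereas (25 − 15.5) / 3 suggests three. Before blaming PEG migration, consider that TCEP can apparently open the buried disulfide too, supplying two extra thiols.

Cut the reduction to 5 minutes, or do 15 minutes on ice, and desalt at once. Use 4% maleimide-PEG-lipid plus 4% methoxy-PEG-lipid. Run both recipes, quenched but undialyzed, beside free nanobody. If the heavy band gives way to a lighter conjugate, multiple attachment is the likely explanation. Gel counts are only inferences, so use mass spectrometry for certainty.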